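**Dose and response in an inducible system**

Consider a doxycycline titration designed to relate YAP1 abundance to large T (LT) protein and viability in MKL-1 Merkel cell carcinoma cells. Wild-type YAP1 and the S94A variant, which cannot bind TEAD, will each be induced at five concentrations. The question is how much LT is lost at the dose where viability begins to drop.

Every concentration needs a matching culture expressing GFP from the same vector. S94A cannot mark zero effect, because inducing it elevates LT in these cells. Wild-type YAP1 reduces LT, and normalizing to the mutant would magnify that reduction, possibly by different amounts along the curve.

At each dose, plot wild type/GFP and S94A/GFP for LT, then do likewise for viability. The mutant curves show whether the decreases depend on TEAD binding. To find the LT loss at which viability starts falling, use the two GFP-normalized wild-type curves.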